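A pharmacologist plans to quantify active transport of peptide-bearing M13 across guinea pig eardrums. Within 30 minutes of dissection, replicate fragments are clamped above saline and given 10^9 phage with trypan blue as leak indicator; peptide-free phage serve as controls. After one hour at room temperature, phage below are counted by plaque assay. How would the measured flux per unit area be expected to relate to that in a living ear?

I first wonder whether the tissue will still be working. An eardrum is very thin, on the order of tens of micrometres or less in a guinea pig, so oxygen diffuses through it within seconds and losing its blood supply should not make it hypoxic. About ninety minutes from dissection to the end of the assay is short for an isolated epithelium, and its reserves should largely last even in saline. Clamping injures the rim, but the dye and peptide-free phage should reveal any important passage there.

Temperature is the more substantial concern. The bath is roughly 15 °C below body temperature, and active processes commonly slow about twofold per 10 °C, sometimes more for vesicle traffic. Endocytosis nevertheless continues at room temperature, with near-complete arrest requiring much colder conditions. I would roughly expect a two- to fourfold slowing. That matters for a precise rate, but it would need to be tenfold or more to change the order of magnitude, and it should not erase a strong difference between the phages.

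I also consider what the living ear adds. Circulation and middle-ear clearance remove some phage, while the chamber collects nearly everything that emerges. That could offset part of the slowing when recoveries are compared. The barrier layers themselves are the same, and so little phage crosses that accumulation below should not limit flux.

I therefore expect the chamber to give a useful approximation of living-ear flux, of the same order of magnitude and probably somewhat lower, with the peptide's advantage preserved. The comparison should use the same applied phage concentration and the exposed membrane area, after subtracting the peptide-free background. I would report it as a room-temperature ex vivo flux, adding a 37 °C run if agreement closer than a few-fold is needed.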